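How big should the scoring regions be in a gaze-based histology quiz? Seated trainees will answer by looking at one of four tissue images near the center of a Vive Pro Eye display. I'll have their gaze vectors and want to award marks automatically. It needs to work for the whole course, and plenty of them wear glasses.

Gaze from glasses wearers is less accurate and less precise even after calibration, with misses of 5° or more around ten times as common. Regions sized on other people could therefore mark correct answers wrong. Size yours from a pilot that includes trainees in glasses.

To get them calibrated, warm the headset until the optics stay unfogged, and fold down the rubber flaps along the bottom. Glasses tend to shove these over the illuminators, even when the trainee sees fine. After a failure, check flaps and fog, then refit and retry.

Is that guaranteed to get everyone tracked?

No. Calibration generally succeeds, but that is informal experience, and simply reseating may be what helps. Don't expect it to erase the quality gap either.

Before every quiz, show head-fixed targets at the images' positions and depths. Discard 0.5 s per target, keep the next 1 s, and compute the mean and spread (standard deviation) of angular error. If the images can't be distinguished, refit and remeasure, then try the trainee's own contacts or, provided they calibrate, larger images farther apart. Award marks only once all four are distinguishable.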